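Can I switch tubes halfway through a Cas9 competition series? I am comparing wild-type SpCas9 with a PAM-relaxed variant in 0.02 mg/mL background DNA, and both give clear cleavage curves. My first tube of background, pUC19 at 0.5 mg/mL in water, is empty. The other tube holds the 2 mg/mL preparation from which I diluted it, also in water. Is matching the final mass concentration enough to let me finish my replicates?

Both tubes contain the same plasmid preparation, so matching by mass is sound. Separate titrations become necessary when the kind of competitor changes. Replacing plasmid with sheared genomic DNA, for instance, can sharply lower the wild-type plateau and leave a relaxed variant with no detectable product. Here the sequence and the DNA ends are unchanged. Dilute one volume of the concentrated stock with three volumes of water, use it at 0.02 mg/mL as before, and fit rates and amplitudes as usual. You can analyze the old and new replicates together.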